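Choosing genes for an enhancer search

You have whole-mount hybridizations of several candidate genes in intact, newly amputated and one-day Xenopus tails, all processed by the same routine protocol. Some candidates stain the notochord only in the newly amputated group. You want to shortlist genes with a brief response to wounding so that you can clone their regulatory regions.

Restain the candidates under conditions established on healed tails before cloning anything. Give one-day samples 15 minutes of proteinase K, wash for 10 minutes each time in PBS with 0.2% Tween, and leave them in BM Purple with levamisole for around 24 hours. Tune the enzyme from 10 µg/mL at room temperature, keeping the wound epithelium and blastema whole. End development earlier if sense controls color. Include new amputations as positive controls under both protocols, allowing for saturation.

Routine staining favors the briefly open notochord, so a steadily expressed gene can appear wound-responsive and send you after an enhancer that does not exist.

Next, cut intact tadpoles after fixing them. If their notochords stain with antisense probe alone, the transcript predates wounding. Shortlist a gene only when its rise and fall also appear in tissue sectioned before hybridization, or in an existing reporter.

These timings have been tried on very few genes, so pilot each probe. Do not rank candidates by fading color, because reagent entry may still differ between groups.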